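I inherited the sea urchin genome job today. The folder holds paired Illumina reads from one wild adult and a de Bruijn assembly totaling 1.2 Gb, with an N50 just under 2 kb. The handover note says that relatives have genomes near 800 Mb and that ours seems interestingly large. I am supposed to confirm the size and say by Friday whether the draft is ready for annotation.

Can I just add up the contigs? That assumes each locus appears once. A wild urchin could easily exceed 1% heterozygosity, and then a broken graph can emit both alleles as little contigs. That alone could add half to the length, even with real sequence absent.

I need expectations independent of the assembly, so I'll get haploid size and heterozygosity from the read k-mers. Then comes the real test: align the reads, remove duplicates, call SNPs, and divide by assembled length. If the genome is truly large, length and SNP density should fit those estimates. If alleles were separated, reads will sort between them, leaving too few SNPs and roughly half the expected depth in affected regions.

I'll compare totals above 200 bp and above 1 kb too, but only as a diagnostic. Trimming down to a pleasing number recovers nothing.

Tonight I'll queue neighboring k-mer steps, since one notch can change everything and I can't predict which will work. Annotation gets whichever contiguous run passes the same read checks.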